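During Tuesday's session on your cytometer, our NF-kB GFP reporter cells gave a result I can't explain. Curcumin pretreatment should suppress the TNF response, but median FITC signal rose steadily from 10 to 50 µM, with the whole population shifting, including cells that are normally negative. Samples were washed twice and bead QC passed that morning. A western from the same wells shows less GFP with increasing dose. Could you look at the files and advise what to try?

I can't see the files here, but this is very likely curcumin fluorescence. It emits in the FITC channel and stays in membranes after washing, explaining why even negative cells shift. Your western suggests the suppression is real.

Run parental cells lacking GFP with the same doses, timing and settings. A matching shift confirms it. Unstimulated reporter cells will do if you have no parental line.

If that background is modest, subtract the unstimulated median from the TNF-stimulated median at each dose. If it dominates, use GFP qPCR, or fix, permeabilise and stain with an Alexa Fluor 647 anti-GFP antibody.

Include a near-infrared fixable viability dye, since 25 to 50 µM curcumin can be toxic and lower GFP for that reason alone.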